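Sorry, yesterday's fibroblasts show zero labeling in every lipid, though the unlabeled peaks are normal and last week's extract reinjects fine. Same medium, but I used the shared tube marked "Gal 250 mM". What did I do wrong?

That tube was most likely ordinary galactose, an easy mix-up when the label doesn't mention 13C. Your normal unlabeled peaks and good reinjection largely clear the extraction and instrument.

Ask whoever made it, or dilute a little to about 10 µM and infuse it. In negative mode, unlabeled galactose gives m/z 179 and 13C6 gives 185. If it is labeled, check your dilution and any saved medium to see whether it went in (2.5 mM needs 10 µL per mL), then confirm the labeling time matched last week's.

Repeat with fresh stock from the original 13C6 vial, and keep your own aliquots marked with isotope and date. Save yesterday's extracts, since they make useful unlabeled controls.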